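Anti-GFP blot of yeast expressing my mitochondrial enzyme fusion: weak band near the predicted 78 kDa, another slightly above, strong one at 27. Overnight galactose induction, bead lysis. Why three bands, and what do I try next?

Most likely, the 78 kDa band is imported, processed fusion, the upper one is precursor retaining its presequence, and 27 kDa is free GFP, which resists proteolysis. Overnight induction can saturate import and promote vacuolar turnover, while bead lysis releases proteases.

Try inducing from raffinose for two to four hours. Split the culture and compare your usual lysis with immediate TCA precipitation. If free GFP disappears with TCA, cleavage happened during extraction, so use TCA for blots and cold lysis with PMSF and pepstatin for native work.

If it persists, image the cells. Vacuolar fluorescence suggests turnover, which a pep4 deletion should suppress. Mitochondrial fluorescence suggests linker clipping, so change the linker. If precursor remains, use a weaker promoter. Until this is resolved, fluorescence may not represent intact enzyme.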